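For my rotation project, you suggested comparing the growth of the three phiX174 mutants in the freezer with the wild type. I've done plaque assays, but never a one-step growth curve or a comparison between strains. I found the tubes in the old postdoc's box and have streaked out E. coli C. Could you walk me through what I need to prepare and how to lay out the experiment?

Start by making fresh stocks. Check the postdoc's notes, since amber or temperature-sensitive mutants need permissive conditions, then plaque-purify, amplify, sequence and titre all four phages. Compare whole genomes, since inherited stocks can carry extra mutations that affect growth. If a mutant also differs from your wild type elsewhere, sequence another plaque or remake it from that wild type.

Grow E. coli C at 37 °C to about 10^8 cells/ml in LB with 2 mM calcium chloride. Add phage at a multiplicity of 0.01, allow five minutes for adsorption, then dilute 1,000-fold into warm medium. Immediately titre both the whole sample and a spun supernatant, as the difference gives the number of infected cells.

Plate two or three dilutions every three minutes until 40 minutes. The rise marks the end of the latent period, and burst size is the plateau titre, minus unadsorbed phage, divided by infected cells.

Rehearse with wild type to find the dilutions, then run all four, staggered, on three separate days.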